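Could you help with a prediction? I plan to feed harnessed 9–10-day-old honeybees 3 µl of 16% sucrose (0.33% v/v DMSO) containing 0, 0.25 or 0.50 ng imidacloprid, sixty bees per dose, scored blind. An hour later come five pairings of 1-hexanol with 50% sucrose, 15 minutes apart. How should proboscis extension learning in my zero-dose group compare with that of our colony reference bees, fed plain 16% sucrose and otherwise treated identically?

The only thing separating these two groups is DMSO, so I want to know whether there is enough of it to alter sucrose sensitivity or learning. Three microlitres at 0.33% contains about 10 nl, which is 11 µg or 140 nmol. If I allow roughly 70 µl of water in a 100 mg bee, complete absorption with no clearance gives about 2 mM, or 0.014% by volume. Effects on membranes and neuronal excitability generally become a concern at tenths of a percent and above, at least tenfold higher. Even confined to roughly 15 µl of haemolymph, the dose would reach only about 0.07%, and DMSO crosses membranes too readily to stay there as the crop empties.

Could the taste matter instead? The drop contains about 46 mM DMSO against roughly 500 mM sucrose, so I expect bees to drink it readily. Any brief taste effect should be gone an hour later, and the 50% reward is strong enough that a small shift in sucrose threshold would scarcely affect conditioning.

I also wonder about hunger over the two hours from dosing to the last trial. The drop supplies about 0.5 mg of sugar, while each microlitre of reward supplies about 0.6 mg. Five rewards of a microlitre or so would help sustain the bees while leaving a crop of roughly 40–60 µl far from full. Both groups get the same sugar on the same schedule, so neither hunger nor satiation should separate them.

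I therefore expect your zero-dose bees to learn essentially like the colony reference bees. Both should show few responses to hexanol on the first trial, a steep rise over the next two or three, and a similar plateau, with differences within sampling variation. The zero-dose group is a sound baseline for the two imidacloprid doses.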